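Inspecting deer hides is meant to establish which parasitic worms live beneath the skin. However, one species' nodules adhere to the hide while another's mostly remain on the carcass, so the survey undercounts the second or overlooks it altogether.

Spinning extracts of infected leaves is meant to isolate vesicles carrying pathogen proteins. Yet most recoverable cargo lands in an earlier pellet that is easily discarded, probably because it occupies larger compartments. In both methods, preparation selects among the very things under study.

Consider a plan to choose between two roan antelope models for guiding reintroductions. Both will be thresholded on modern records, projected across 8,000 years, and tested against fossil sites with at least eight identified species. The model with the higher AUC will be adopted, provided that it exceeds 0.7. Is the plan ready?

The excluded sites are the unexamined carcass and the discarded pellet. If they occupy mostly predicted-unsuitable land, their removal deprives both models of correct absences, and a useful model could be rejected.

Richness filtering cannot be counted on to improve discrimination. Limited evidence from one antelope suggests that specificity and AUC fall while sensitivity and precision rise, and fossil AUC may be only about 0.6 beforehand. Replace the pass mark with a test of consistency. Score both models at each minimum from one to eight, stopping if either class becomes scarce. Prefer the model that consistently recovers more presences, provided that its modern fit and fossil AUC remain competitive and it outperforms predicting roan everywhere.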